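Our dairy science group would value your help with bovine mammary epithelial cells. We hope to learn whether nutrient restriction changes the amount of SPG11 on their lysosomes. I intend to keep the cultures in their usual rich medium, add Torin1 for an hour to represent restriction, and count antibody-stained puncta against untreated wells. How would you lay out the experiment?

Puncta appear when protein concentrates on lysosomes, and their number need not follow mTORC1 activity. In cultured human cells, starvation recruits the SPG11-containing complex while Torin1 removes it, although both suppress the kinase. For bovine cells, don't presume that the treatments either match or conflict.

Lay out fed wells, wells with 250 nM Torin1, and wells rinsed three times and left in PBS containing calcium and magnesium. Start with 1 h at 37°C, then stain SPG11 and mTOR together. Compare each treatment with fed cells, and reserve the label "restricted" for the PBS wells.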